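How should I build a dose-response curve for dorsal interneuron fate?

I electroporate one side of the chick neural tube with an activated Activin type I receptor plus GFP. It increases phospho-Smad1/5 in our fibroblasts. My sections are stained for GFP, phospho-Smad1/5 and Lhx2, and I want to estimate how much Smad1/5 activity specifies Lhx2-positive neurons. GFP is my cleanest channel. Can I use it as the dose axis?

That axis could run backward. Dorsal cells already receive strong BMP input, and their BMP receptors share type II partners with your construct. An abundant activated receptor can tie up those partners while contributing little phospho-Smad1/5 itself, because it favors Smad2/3. Your greenest cells could therefore have the least activity. Resting fibroblasts, with little BMP signaling, reveal only the added part.

Before fitting anything, subtract phospho-Smad1/5 on the untreated side from that on the electroporated side at matching dorsoventral positions. Dorsal progenitors will expose any loss, while weakly stained positions farther down will expose direct gain. Use GFP to mark where the construct went.

If the dorsal difference is negative, electroporate the construct with ActRIIB, and ActRIIB by itself. Restored or excessive signal with the pair fits a partner shortage, though it could also reflect a more active construct.

Build the curve from measured phospho-Smad1/5 at the stage when fate is decided, since the effect may change with age. Confirm the threshold by manipulating BMP directly, because Smad2/3 activation could affect fate too.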